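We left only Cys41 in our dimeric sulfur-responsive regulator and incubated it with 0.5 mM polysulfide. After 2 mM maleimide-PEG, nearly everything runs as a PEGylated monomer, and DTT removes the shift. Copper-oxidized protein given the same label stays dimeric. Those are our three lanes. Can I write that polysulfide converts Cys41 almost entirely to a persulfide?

You need one more lane first, containing polysulfide-treated protein that never met the label. Subunits joined by a sulfur bridge can come apart during PEGylation, so a sample that was all dimer could look exactly like yours. The copper lane offers no reassurance, because ordinary disulfides withstand the reagent.

Repeat the incubation and take three portions. Keep one as it is, PEGylate the second, and PEGylate then reduce the third. Load them unboiled on one non-reducing gel. In the first lane, divide the dimer signal by the summed dimer and monomer signals to estimate crosslinking.

A value near zero supports a persulfide or longer chain on Cys41, and an 89 Da gain after iodoacetamide would point to the persulfide. A strong dimer that disappears on labeling instead suggests that Cys41 was bridging subunits. That behavior is known only qualitatively from one repressor, so your protein could go either way.

For now, write that Cys41 forms a DTT-reversible adduct consistent with either a persulfide or a labile sulfur bridge.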